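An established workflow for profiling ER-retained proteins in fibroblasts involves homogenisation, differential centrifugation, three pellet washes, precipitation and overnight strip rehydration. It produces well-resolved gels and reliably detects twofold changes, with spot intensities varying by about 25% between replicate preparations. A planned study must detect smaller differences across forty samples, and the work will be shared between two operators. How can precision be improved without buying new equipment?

The best gain is likely to come from reducing handling variation and including a pooled reference. A 25% CV is ordinary for 2D gels, so the workflow needs only refinement.

First locate the variation. Have each operator prepare three aliquots of one cell pool, and run one finished extract on four gels. The gel replicates show separation and staining noise, while any excess reflects preparation.

If preparation dominates, standardise confluence, homogeniser strokes, wash volumes and drying time. Then test fewer washes and direct solubilisation without precipitation, keeping either change only if resolution and enrichment hold. Assay protein after final solubilisation.

If gels dominate, use single strip and reagent lots, cast and stain in batches, avoid saturation and normalise to total matched spot intensity. With an existing suitable fluorescence scanner, DIGE with a pooled internal standard on every gel is the strongest option. Otherwise, run the pool in each batch and average duplicate gels.

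Give each operator a randomised, balanced share of every group, or assign each the same stages throughout, and include batch in the analysis.

With twenty independent samples per group, a total CV of 25% already gives roughly 80% power for a 25% difference in one prespecified spot. Biological variation and multiple testing will raise that threshold, so use pilot data to check before committing all forty.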